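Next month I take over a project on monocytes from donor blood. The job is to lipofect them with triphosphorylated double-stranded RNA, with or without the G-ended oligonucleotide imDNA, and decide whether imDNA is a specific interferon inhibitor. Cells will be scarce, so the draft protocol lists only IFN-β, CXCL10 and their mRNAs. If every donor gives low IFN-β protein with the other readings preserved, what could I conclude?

I could conclude less than the protocol assumes. Primary monocytes do show that pattern, and so do THP-1 cells, where it conceals falling viability and a global halt in translation that CXCL10 escapes. The shutdown has not been established in primary monocytes. I should therefore neither assume it nor treat CXCL10 as evidence against it.

Scarce as the cells are, I must reserve some from each donor for MTT at 20 hours. Preserved mRNA with missing protein also justifies spending cells on four more wells: untreated, RNA with imDNA, RNA with a T-ended control, and cycloheximide. Those get puromycin at 1 µg/ml for 10 minutes at the 6-hour mark, followed by a puromycin immunoblot normalized to total protein. I can skip polysome gradients, since I am making no claim about how individual messages are translated.

Normal results would send me toward retention, protein stability, assay interference or interferon-specific translation. If labelling or viability drops, I will report that impairment and reject the description "specific inhibitor".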